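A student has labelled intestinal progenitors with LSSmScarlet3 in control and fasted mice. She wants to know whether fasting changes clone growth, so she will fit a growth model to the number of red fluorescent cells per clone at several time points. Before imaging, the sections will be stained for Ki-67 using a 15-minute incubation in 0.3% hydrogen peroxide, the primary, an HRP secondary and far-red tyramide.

**1. Which step most threatens her growth estimates?**

The peroxide block does. Although it sounds mild, it can abolish LSSmScarlet3 fluorescence, whatever the protein's tolerance of acid or denaturants. Total loss leaves nothing to count. Partial loss hides dim cells, shrinking or erasing clones and distorting the fitted rates.

**2. How should she stain instead?**

She should drop the block and detect Ki-67 with a far-red fluorophore-conjugated secondary. If amplification is essential, she should pilot it unblocked, including a section without HRP conjugate to reveal endogenous activity. Development should be brief, since survival in the buffer's trace peroxide is unknown. If background forces a block, she can photograph the clones beforehand and register those images to the stain.

**3. What must she check before fitting the model?**

She should image the same clones before and after a complete pilot stain, with settings fixed and a buffer-only section for comparison. Retention is (cell intensity after − background after) ÷ (cell intensity before − background before). It should resemble the control's, and each clone should keep its faintest members.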